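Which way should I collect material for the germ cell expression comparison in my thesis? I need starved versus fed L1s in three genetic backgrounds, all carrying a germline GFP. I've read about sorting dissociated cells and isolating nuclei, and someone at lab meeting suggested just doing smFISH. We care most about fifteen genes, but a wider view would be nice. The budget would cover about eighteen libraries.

I'd use smFISH for the fifteen genes and hold the library money until you've seen those results. A newly hatched L1 has only two germ cells among roughly 560 cells, so purification is difficult, whereas imaging gives counts per identified cell. Fixation also captures the nutritional state, which can drift during dissociation.

1. Hatch bleached eggs without food, split each batch, and feed half for about four hours, checking that Z2 and Z3 haven't divided. Collect all six conditions together on three independent days.
2. Fix in about 4% formaldehyde for 30 to 45 minutes, then leave in 70% ethanol at least overnight. Check that the GFP survives, or add a probe for a germline transcript.
3. Pilot two or three genes, including one you know is expressed. Aim for 30 to 48 oligos per transcript, and put the weakest targets in far red to avoid gut autofluorescence.
4. Score 20 to 30 animals per condition per replicate, blind, treating the day as the replicate.

Price the probes first, as fifteen directly labelled sets could rival the sequencing cost. smiFISH uses unlabelled oligos with a shared fluorescent one and is much cheaper. Even at two genes per hybridisation, you're facing about 144 samples, so start with the genes your thesis depends on.

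Sorted cells are the better choice if discovery becomes the priority, or if someone nearby already sorts L1s routinely. Eighteen libraries covers your design in triplicate with nothing spare. Start with a few hundred thousand larvae per sample, keep everything cold after digestion, and sort a few thousand live GFP-positive cells into lysis buffer for a low-input kit. Strains can need quite different pronase times, so pilot all three and stop each tube at the same visible endpoint, recording the time. Before committing, check purity by microscopy and qPCR in both fed and starved animals, since GFP brightness may differ.

I'd choose nuclei only if your GFP stays with them after lysis and you need to freeze samples. They yield less RNA and miss much of the cytoplasmic maternal message.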